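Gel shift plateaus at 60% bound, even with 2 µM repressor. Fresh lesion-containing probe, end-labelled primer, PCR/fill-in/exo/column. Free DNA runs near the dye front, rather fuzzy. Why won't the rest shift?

I suspect the unshifted 40% is mostly labelled primer dimer, leftover primer or its fragments, so your duplex may already be fully bound. A fuzzy band near the dye front fits that, and columns can let these through. If you added exo straight to a Dpo4 fill-in, the polymerase may have extended leftover primers at 37 °C into dimers, which Exo I can't digest. If the lesion is in the primer, it may also stall the exonuclease and leave a labelled stub.

Run the probe without protein beside the labelled primer and a ladder on a 10 to 12% native gel, stopping early enough to retain the primer. Add a denaturing gel to check strand length. A band between primer and probe suggests dimer. If you see any short material, cut the full-length duplex from a native gel and elute overnight in TE with 50 mM NaCl. Repeating the exo and column is quicker, but will leave dimers and any resistant stubs. Next time, column-purify between fill-in and exo to remove the polymerase and dNTPs, since Dpo4 survives brief heating.

If the label is all full length but splits into two native bands, the probe may have melted during heat inactivation. Reanneal it by cooling slowly from 95 °C in 50 mM NaCl. Incomplete fill-in is another possibility if the operator lies near or beyond the lesion, and calls for more bypass polymerase or a longer incubation.

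If the duplex is clean, try a lesion-free probe alongside. Smearing between the bands suggests dissociation, so run cold and briefly in 0.5x TBE. Hold off fitting a Kd until you know what that fast band contains.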